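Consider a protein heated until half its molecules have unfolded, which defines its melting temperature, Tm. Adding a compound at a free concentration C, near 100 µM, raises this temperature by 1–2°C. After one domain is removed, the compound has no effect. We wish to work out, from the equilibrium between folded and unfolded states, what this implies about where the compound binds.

Binding at n equivalent, independent folded-state positions adds stability ΔΔG = nRT ln(1 + C/Kd). One pocket and several weak hydrophobic contacts can therefore give equal shifts, both lost with their domain. Detergents make such contacts, so melt every construct with CHAPS at concentration C. If its shifts match the compound's, specificity remains undetermined. Since one shift cannot separate n from Kd, assigning a site requires an independent titration showing saturation and plausible stoichiometry. Preferential binding to unfolded protein instead lowers Tm. Laboratories report mixed detergent effects, so measure their sign and magnitude yourself.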